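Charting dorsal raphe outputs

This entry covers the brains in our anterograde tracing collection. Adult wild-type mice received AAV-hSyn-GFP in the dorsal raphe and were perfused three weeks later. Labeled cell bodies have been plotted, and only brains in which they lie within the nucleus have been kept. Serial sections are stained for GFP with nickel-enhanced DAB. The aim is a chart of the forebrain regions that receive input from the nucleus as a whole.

Most people would simply chart every GFP axon, and here that is correct. Axons need co-staining for serotonin and its transporter when a Cre-dependent virus is meant to label only serotonin neurons, because it can leak into their neighbors. This vector is meant to label neurons of any transmitter, and all belong in the chart.

1. Align sections to the atlas, so brains are comparable.
2. Trace all labeled axons, since their source is established.
3. Mark tortuous, varicose fibers as terminal fields, because smooth, straight ones indicate passage.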